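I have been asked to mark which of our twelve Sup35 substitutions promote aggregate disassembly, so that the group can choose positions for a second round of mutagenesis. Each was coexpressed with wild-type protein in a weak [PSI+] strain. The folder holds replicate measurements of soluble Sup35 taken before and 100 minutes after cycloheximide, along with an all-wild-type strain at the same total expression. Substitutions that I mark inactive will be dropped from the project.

Most people would start by keeping the substitutions whose soluble signal went up. That could make me discard the very positions we want. With synthesis stopped, aggregates continue to capture monomer, and in a weak variant this drains the soluble pool. Extra release may only cancel the loss.

I will therefore calculate R = soluble after / soluble before for every culture and compare each substitution with the wild-type R, allowing for multiple comparisons. A mutant near 1 belongs on my shortlist if wild type is clearly below it.

The folder cannot settle the list, because a protein that simply fails to join aggregates could also stay level. I need at least five fresh cultures per candidate and wild type, each split between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. A position advances if its R exceeds wild type and guanidine significantly lowers it, restoring the decline.

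Before dropping the others, I will try a higher mutant dose. The supporting evidence comes from one mutant, so my labels remain provisional.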